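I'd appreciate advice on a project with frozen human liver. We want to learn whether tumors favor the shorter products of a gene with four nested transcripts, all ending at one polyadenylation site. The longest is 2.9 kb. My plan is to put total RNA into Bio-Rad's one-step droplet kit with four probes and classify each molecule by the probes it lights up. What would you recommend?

A quick run could report short transcripts that are really long ones with a signal missing. That kit can miss regions in four-region assays. Incomplete copying inside droplets and poor support for competing PCRs are both untested explanations.

I would partition cDNA instead. The following recipe resolves one overlapping family in liver, though it hasn't been compared directly with alternatives.

1. Accept only DNase-treated RNA with an integrity number above 9, or degraded tumors will appear to favor short forms.
2. Copy 500 ng using SuperScript IV and one gene-specific primer beyond the last target. Leave out hexamers, which break up linkage.
3. Run the cDNA in ddPCR Multiplex Supermix, keeping more than 80% of droplets empty of targets.

Labs don't all get the same outcome, and unfinished cDNAs could pass for your middle forms. Before using tissue, put a nearly intact synthetic 2.9 kb transcript through these reactions, well diluted, in replicate and with a minus-RT control. Should its Poisson-corrected integrity fall well short of electrophoresis, inspect the standard again, then change priming and retest. Start on the tumors when the two agree.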